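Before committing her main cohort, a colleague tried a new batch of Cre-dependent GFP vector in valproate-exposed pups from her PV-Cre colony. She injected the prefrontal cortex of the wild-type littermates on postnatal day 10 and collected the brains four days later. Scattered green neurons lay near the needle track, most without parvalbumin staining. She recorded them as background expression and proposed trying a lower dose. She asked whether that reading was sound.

Her reading is sound. Marker-negative labeling deserves a different interpretation when an animal carries the Cre driver and a treatment has recently suppressed the driving gene. Neurons can then keep enough Cre to recombine a virus after their marker becomes undetectable, and dismissing them hides part of the treatment effect.

These pups, however, were wild type. They never made Cre, so there was none to retain, whatever valproate did to parvalbumin. Their GFP expression is Cre-independent leak, which can come from vector that recombined during production or from weak expression of the unrecombined cassette. Mapping Cre retention in these brains would add nothing.

She should go ahead with ordinary vector validation. That means injecting a dilution series into wild-type and Cre-positive littermates, keeping the volume, survival time and imaging settings constant, and counting green cells in the same region. She should choose a dose that gives negligible labeling in wild types while still labeling the carriers well. If no dose does both, she should replace the batch.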